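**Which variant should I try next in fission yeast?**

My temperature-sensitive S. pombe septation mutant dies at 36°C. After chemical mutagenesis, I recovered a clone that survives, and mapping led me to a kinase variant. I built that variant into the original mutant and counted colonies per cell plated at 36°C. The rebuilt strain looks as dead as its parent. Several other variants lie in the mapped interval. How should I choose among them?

**Best answer**

Retest your rebuilt strain slightly below 36°C first. Find where the parent starts forming colonies by cooling in 0.5°C steps, then plate parent, rebuilt strain and original clone together at every step down to that point. Your clone may have needed several variants to survive at 36°C. The kinase change alone could improve septation yet still leave cells dead there, while rescuing visibly just half a degree lower. Abandon it only if it also fails near the parent's threshold and reverting it in the clone changes nothing.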